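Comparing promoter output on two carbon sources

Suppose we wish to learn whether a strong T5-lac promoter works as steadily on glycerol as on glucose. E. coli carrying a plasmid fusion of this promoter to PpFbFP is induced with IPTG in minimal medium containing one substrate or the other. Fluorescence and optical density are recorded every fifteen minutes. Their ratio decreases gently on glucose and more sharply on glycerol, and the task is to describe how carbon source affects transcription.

It is tempting to conclude that glycerol shuts the promoter down, but the reporter alone can generate this pattern. Heavily expressed PpFbFP and EcFbFP can both lose signal per biomass in minimal medium, particularly on glycerol. Degradation accounts for some of the loss. New protein may also remain dark for lack of flavin mononucleotide, although this has not been established.

The decisive step is to change reporters and provide an independent reference. Prepare an iLOV fusion and a GFP fusion with identical promoter, vector and host. Properties of purified proteins are a poor guide here, since EcFbFP loads flavin better than iLOV yet reports less faithfully. Grow the strains aerobically, as GFP requires, on both substrates and at several IPTG concentrations between 0.01 and 10 mM.

Excite the flavin proteins at 450 nm and collect emission at 495 nm. Because iLOV is dim, always correct for background:

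c = (fluorescence/OD of the sample) − (fluorescence/OD of nonexpressing cells).

For every culture, choose the interval in which ln(OD) is linear in time and take its slope, μ. Compare these rates to reveal burden, which can be considerable for PpFbFP on glycerol. Then take the slope s of ln(c) in the same interval. Net fluorescence production per biomass equals c(μ + s). Steady state gives s near zero, dilution without replacement gives −μ, and anything steeper requires additional loss.

Assign a decline to the promoter only if GFP declines on the same substrate. Where reporters conflict, immunoblot equal biomass at three times during exponential growth. Diminishing protein suggests breakdown or reduced synthesis, whereas unchanged protein with diminishing fluorescence suggests incomplete flavin loading. Then adopt a reporter or medium in which the profiles agree.

This drift is documented only for one strain and one strong promoter over a short interval, and EcFbFP can perform well in rich medium. Its size must be measured in each new system.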